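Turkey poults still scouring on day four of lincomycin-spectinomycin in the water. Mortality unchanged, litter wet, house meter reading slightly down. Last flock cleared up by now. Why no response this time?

Most likely this flock has something the drug doesn't treat. In order, I'd consider:

1. It is viral or protozoal enteritis. Viruses need warmth, electrolytes and dry litter, while confirmed coccidiosis needs amprolium or toltrazuril.
2. They are underdosed, since water intake should be climbing at this age. Check the doser and recalculate from current weight and intake.
3. It is resistant E. coli or Salmonella, which needs a drug chosen by susceptibility testing.

Have your vet examine five or six freshly culled, affected poults today rather than extending the course. Ask for gut scrapings while still warm, as flagellates soon stop moving, plus culture, histology and viral PCR. Meanwhile, top up the litter. If nothing turns up, test the feed for excess salt and the wrong ionophore.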